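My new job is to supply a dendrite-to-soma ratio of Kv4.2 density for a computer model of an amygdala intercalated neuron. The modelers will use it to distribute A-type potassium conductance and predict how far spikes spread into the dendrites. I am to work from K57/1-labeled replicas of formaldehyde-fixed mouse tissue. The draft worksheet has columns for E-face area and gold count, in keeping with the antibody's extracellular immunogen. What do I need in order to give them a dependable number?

The natural first move would be to fill in the worksheet and divide one E-face density by the other. I would then be dividing background by background. In aldehyde-fixed intercalated neurons, K57/1 labels the P-face, regardless of the predicted outward position of its immunogen. Two similar background values could yield a ratio near one, and the modelers would build in uniform conductance for no good reason.

I therefore need images and columns for both faces. I also need Kv4.2 knockout replicas and a set labeled with the C-terminal antibody. My test for accepting the P-face gold is that the knockout lacks it and the C-terminal antibody reproduces its pattern. Why the label appears on that face is still an open question, but the ratio doesn't require an answer.

With those controls satisfied, I'll calculate gold per square micrometer of P-face for each compartment, subtract the corresponding knockout density, and divide the dendritic value by the somatic value for each mouse. Those relative labeling densities are what I will send the modelers.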